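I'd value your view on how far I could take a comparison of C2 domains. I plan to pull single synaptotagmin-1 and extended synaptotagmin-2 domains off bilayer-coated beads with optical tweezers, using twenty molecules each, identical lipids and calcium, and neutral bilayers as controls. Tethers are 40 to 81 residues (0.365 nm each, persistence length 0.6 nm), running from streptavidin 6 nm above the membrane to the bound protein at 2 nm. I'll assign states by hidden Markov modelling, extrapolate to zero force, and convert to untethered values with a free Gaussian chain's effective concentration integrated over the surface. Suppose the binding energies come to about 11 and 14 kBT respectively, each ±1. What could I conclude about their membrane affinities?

I'll start with the chain dimensions. The contour lengths are about 15 and 30 nm, giving root-mean-square spans of 4.2 and 6.0 nm. Both comfortably bridge the 4 nm height difference, so neither approaches the full extension at which Gaussian behaviour fails.

My other concern is that a free chain can pass through the membrane. Erasing a 3 kBT gap would require a twentyfold differential error in effective concentration. The vertical standard deviations are only about 2.4 and 3.4 nm, against an anchor height of 6 nm. Treating the membrane as an impenetrable wall, I estimate that it removes roughly 1% and 8% of all conformations, and 2% and 13% of those ending at 2 nm. These losses nearly cancel, leaving corrections below 0.1 kBT, which is negligible here.

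I would conclude that both domains bind strongly and that the extended synaptotagmin-2 domain probably binds more tightly, by 3 ± 1.4 kBT if the errors are independent. That is about twentyfold in affinity, with a one-standard-error range of roughly fivefold to eightyfold. The comparison holds for these lipids and this calcium concentration, and measurement precision limits it much more than the tether model does.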